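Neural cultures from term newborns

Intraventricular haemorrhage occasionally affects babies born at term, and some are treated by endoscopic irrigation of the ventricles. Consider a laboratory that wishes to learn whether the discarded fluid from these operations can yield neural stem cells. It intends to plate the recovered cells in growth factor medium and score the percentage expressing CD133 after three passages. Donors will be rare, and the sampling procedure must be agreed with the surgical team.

Have the surgeon draw the first cerebrospinal fluid into its own labelled 50 mL syringe before irrigation begins. The wash is more plentiful, but volume is a poor guide. In preterm infants with grade IV haemorrhage, wash cultures are only about one quarter CD133-positive at passage 3, compared with about two thirds for the first draw, and pooling probably sacrifices purity as well. The difference is untested at term, but separation costs almost nothing. Keep any wash in different vessels, and establish each baby's main culture from the first syringe alone.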